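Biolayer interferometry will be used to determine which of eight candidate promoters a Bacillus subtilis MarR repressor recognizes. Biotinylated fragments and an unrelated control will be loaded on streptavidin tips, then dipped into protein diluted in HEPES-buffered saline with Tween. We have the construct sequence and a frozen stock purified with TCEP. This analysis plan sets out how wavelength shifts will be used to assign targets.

Put fresh 1 mM DTT in the baseline, sample and dissociation wells from the first run if the sequence contains even one cysteine. Diluted TCEP from the stock is unreliable protection. The tips report accumulated material, so disulfide-linked multimers could make all eight promoters look like targets. Assign targets only where reduced protein responds clearly above the control. Should every tip respond, pre-reduce the stock and repeat before adjusting concentration, salt or competitor. How often repressors behave this way is unknown, so compare reduced, untreated and peroxide-treated samples by mass photometry.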